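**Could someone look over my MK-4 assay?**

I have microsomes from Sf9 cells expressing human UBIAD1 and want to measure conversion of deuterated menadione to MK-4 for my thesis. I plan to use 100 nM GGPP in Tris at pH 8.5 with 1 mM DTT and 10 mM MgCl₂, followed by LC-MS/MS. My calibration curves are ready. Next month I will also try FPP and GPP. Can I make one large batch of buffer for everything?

**Best answer:** Make the Tris in bulk, add DTT fresh, and leave the MgCl₂ out. Magnesium is customary for UbiA-family enzymes, but in these microsomes its effect reverses with the donor. GGPP gives the most MK-4 with none added, and less as you approach 30 mM. The FPP and GPP reactions improve up to 30 mM. Your recipe would weaken the signal you need now and flatter the shorter donors next month.

Give each donor its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂. For GGPP, the fraction lost is 1 − (rate with added Mg²⁺ / rate without). Keep the low points, since the cost at 1 mM and below needs measuring in your material. Supplement only the reactions that gain. When comparing donors, show both a shared buffer and each donor's optimum, with the magnesium stated.

Labs do not all see the same behavior, and purified enzyme at high GGPP can be stimulated by magnesium. Let your own curves decide, and recheck pH and magnesium whenever the preparation changes.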